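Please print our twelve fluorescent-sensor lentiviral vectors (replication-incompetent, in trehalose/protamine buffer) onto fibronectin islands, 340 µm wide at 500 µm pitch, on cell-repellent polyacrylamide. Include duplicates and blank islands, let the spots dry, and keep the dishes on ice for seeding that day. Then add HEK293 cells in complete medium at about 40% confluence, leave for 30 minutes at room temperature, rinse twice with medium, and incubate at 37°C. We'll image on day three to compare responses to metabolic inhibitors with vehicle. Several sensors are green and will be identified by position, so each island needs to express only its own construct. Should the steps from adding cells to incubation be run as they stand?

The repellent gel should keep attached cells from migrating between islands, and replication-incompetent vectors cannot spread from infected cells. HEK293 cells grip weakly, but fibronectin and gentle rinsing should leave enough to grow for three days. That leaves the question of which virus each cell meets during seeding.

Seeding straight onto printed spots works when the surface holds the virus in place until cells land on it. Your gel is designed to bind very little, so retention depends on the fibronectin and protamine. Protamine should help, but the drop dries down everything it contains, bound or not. If some of that deposit is only loosely held, what would move it sideways most effectively? You have to add liquid once to seed, but your two rinses add repeated draining and refilling across gaps of just 160 µm. They could take loose virus out of the dish. They could equally drag it, or newly settled cells carrying it, onto the next island. And you gain little patterning from them, since the gel gives leftover cells nowhere to grow between spots.

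Thinking it through won't tell me which effect wins. For that I have to lean on what has been found experimentally: these arrays stay fairly clean when left alone, and rinsing either before plating or after HEK293 cells attach makes cross-contamination worse. I would treat that as a working default, because the support is slight and the route of transfer hasn't been demonstrated.

So I would remove both rinses from your sequence. Pipette the cells gently onto the unwashed print, give them their 30 minutes at room temperature, and transfer the dish to 37°C with the original medium still on it. Put some of your blanks beside the green sensors, and check that their cells are dark before you identify anything by position.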